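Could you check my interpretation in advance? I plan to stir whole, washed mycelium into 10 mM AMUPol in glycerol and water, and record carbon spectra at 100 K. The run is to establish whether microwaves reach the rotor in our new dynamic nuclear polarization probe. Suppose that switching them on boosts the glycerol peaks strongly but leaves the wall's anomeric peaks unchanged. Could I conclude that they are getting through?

Your preparation made me pause, because it relies on an additive finding its own way into dense material. When entry fails, the interior stays unresponsive even though the additive is perfectly good. Mycelium merely stirred with radical can show no wall enhancement, probably because the radical stays too far from the packed polymers. That is why people studying the wall grind it in the solution for 10–15 minutes.

This may well happen in your rotor, but it could mislead you only if your conclusion depended on the wall. You are asking about microwave delivery, and the glycerol is already intimately mixed with the radical. Its signal could not be strongly enhanced unless microwaves were arriving.

So yes, you could. Stir as planned, keep the on and off acquisitions otherwise identical, and report their intensity ratio as the solvent enhancement.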